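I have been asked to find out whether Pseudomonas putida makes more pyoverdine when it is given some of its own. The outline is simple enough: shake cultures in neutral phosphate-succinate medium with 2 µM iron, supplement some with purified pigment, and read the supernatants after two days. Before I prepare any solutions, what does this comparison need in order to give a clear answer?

Above all, I need untreated cultures that make almost nothing, and "2 µM iron" doesn't settle that. In strain GB-1 in this medium, FeCl3 at that concentration induces synthesis, while fresh FeSO4 holds it negligible for two days. Cultures given 10 µM of their own pyoverdine finish between those two controls, at the same level with either salt. If I took ferric chloride off the shelf, I would see repression and miss the stimulation.

It is tempting to think that air will oxidize the Fe(II) and make the salts equivalent, but the difference appears in shaken cultures regardless. Perhaps the cells use Fe(II) directly, or perhaps the salts supply different amounts of usable ferric iron. The low baseline serves me either way, so I will take it as the default for our strain.

I'll use acid-soaked glassware and set up 0, 1 and 10 µM pyoverdine in triplicate. For net production in molar units, I'll divide supernatant A400 in a 1 cm cuvette by 19,000 and subtract the supplement. A FeCl3 set will run alongside, but I will judge induction against freshly dissolved, filtered 2 µM FeSO4, added last.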